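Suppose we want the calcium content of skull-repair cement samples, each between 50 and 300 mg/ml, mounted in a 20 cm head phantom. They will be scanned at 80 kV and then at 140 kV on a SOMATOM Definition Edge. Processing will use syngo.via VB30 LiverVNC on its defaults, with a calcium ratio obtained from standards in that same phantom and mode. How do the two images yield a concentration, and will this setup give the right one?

Each voxel's attenuation combines a base material with a contribution proportional to calcium concentration. Take a water-like base whose value is B at both energies, and let calcium add x HU at 140 kV. The high-energy reading is then H = B + x, and the low-energy reading is L = B + Rx. Here R is the slope of L against H across the standards.

Subtracting gives x = (L − H)/(R − 1). The virtual non-calcium value is H − x, and concentration is x divided by the standards' 140 kV HU per mg/ml.

Everything thus depends on R. LiverVNC's beam-hardening correction assumes the entered ratio belongs to a head and adjusts for size as iodine would require. In an abdomen, that overcorrects calcium and lowers sequential estimates by about a fifth. Abdominal or split-filter calcium work therefore needs the correction disabled and a matched ratio.

These scans are sequential and the phantom is 20 cm across, so there is almost no size difference to adjust for. Keep the correction on, enter the head-derived ratio, about 1.52, and calculate the concentrations normally.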